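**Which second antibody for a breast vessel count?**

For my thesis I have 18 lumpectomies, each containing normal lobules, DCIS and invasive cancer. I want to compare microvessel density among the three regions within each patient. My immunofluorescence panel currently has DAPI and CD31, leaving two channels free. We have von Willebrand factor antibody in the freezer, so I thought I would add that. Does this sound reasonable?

**Best answer**

Put CD36 in a free channel and count every validated vessel showing CD36, CD31 or both. In healthy lobules, CD36 may reveal a majority of capillaries that neither CD31 nor von Willebrand factor picks up. Invasive cancer vessels usually have CD31 but little CD36, and DCIS has both types. Your proposed panel could therefore shortchange the normal region and overstate angiogenesis.

Use the last channel for vimentin to help weed out CD31-positive plasma cells, and set cutoffs with no-primary slides. On spare sections, make sure CD36-only structures are wrapped in laminin, hold single-file red cells and join CD31-positive vessels.

Pick fields by anatomy, separating stroma within lobules, between lobules and around each lesion. Ignore fat cells, score each vessel and its pericytes once, and divide by area. Report the proportions of all three staining classes too.

Results differ from lab to lab, so see whether this holds for you. Titrate CD31 on lobular capillaries, then compare the CD36-only fraction among regions at several cutoffs.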